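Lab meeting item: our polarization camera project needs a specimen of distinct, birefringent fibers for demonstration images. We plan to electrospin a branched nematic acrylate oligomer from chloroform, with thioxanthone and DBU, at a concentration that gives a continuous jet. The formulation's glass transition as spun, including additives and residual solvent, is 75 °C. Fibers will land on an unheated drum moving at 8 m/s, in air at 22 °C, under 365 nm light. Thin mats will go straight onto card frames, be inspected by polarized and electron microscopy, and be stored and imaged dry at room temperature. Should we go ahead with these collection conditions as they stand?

We need the fibers to stay separate and keep their molecular alignment. The obvious worry is incomplete curing, since flight lasts only milliseconds to tenths of a second and oxygen inhibits acrylate polymerization in thin fibers. A soft oligomer could land uncured, merge at crossings and lose its orientation. Our material, though, has an as-spun glass transition of 75 °C, already counting additives and residual solvent. At 22 °C it is 53 degrees below that, so flow and orientational relaxation should be negligible whether or not it crosslinks.

Could we lose that margin during collection? Taking a radius of 1 µm and a solvent diffusivity around 10⁻¹⁰ m²/s while the jet is fluid, we get a drying time of order 10 ms. The last chloroform leaves more slowly, but our glass transition includes it. For lamp heating, we have to guess an intensity. Even 100 mW/cm², fully absorbed, gives only about a 20 degree rise with a heat transfer coefficient near 50 W/m²K at the moving surface. A thin mat on a drum that conducts heat away should stay cooler still.

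Then we ask whether there will be enough signal. Stretching in the jet should align the mesogens, and vitrification preserves that alignment. Even a modest birefringence of 0.02 across a 1 µm fiber gives 20 nm of retardance, which is visible with suitable polarization optics. The drum at 8 m/s may not make every fiber parallel, but varied directions suit a polarization demonstration. A continuous jet makes spraying unlikely, and the planned microscopy will reveal any beading. Glassy oligomer fibers can be brittle, but card frames support them, and dry storage and imaging require neither solvent resistance nor a cured network.

The risk of fused or optically blank fibers is low, so we should go ahead with these collection conditions unchanged.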